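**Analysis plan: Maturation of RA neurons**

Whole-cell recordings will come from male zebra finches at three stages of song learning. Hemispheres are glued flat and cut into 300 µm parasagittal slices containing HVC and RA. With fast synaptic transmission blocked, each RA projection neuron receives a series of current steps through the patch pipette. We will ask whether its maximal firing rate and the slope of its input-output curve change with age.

We will retain the flat parasagittal preparation. Cutting angle matters when the outcome is the number or total strength of HVC inputs, because severed axons reduce evoked currents. Such work calls for trying a ramp near 26°, dorsal side down, and judging it by maximal current. Our stimulus enters through the pipette, so tract continuity should matter little.

For each cell, we will plot firing rate against injected current and extract the peak rate and the slope of the rising portion. We will compare ages using mixed models with bird as a random effect.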